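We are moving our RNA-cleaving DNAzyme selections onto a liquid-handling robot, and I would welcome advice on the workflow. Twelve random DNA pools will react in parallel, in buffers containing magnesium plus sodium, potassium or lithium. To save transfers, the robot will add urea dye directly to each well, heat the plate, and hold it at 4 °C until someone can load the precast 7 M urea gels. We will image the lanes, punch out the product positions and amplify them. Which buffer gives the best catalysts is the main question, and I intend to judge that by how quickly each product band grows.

The cold hold, with reaction salts still in the wells, is what catches my eye. Under such conditions some guanine-rich DNA strands fold within minutes of cooling. They stay folded through a 7 M urea gel and can travel with the cleavage product despite being intact. Sodium, potassium and lithium all support this, so none of your buffers is a safe reference.

If you amplify those strands, they can take over, and your fastest-growing band could belong to a pool with little activity. Such takeovers may stem from skipping chelation and precipitation, or perhaps partly from a scarcity of active catalysts.

I would run each round this way.

1. End the reactions with enough EDTA to bind all the divalent metal.
2. Ethanol-precipitate the DNA and wash the pellets, off the robot if necessary. EDTA alone leaves the monovalent salt behind.
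3. Dissolve the pellets in 7 M urea loading buffer containing no added salt.
4. Delete the heating and cold hold from the unattended program. Once the gels are ready, heat samples at 90 °C for five minutes and load immediately, in batches small enough that none sits cooling.

Before comparing buffers, split one reaction from each pool. Send half through your original program and half through these steps, and run the pair next to size markers. A product band that shrinks after desalting, with a matching gain at full length, points to folding. Showing that the band needs metal would not settle the matter, since folding needs cations too.

Next, make a version of each promising pool with different dyes on either side of the ribonucleotide, and look for two separate fragments of the right sizes.

Where intact strands account for a band, halt that pool and try restarting from a saved early round with the revised workflow. Rank the buffers using only the pools that produce both fragments.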